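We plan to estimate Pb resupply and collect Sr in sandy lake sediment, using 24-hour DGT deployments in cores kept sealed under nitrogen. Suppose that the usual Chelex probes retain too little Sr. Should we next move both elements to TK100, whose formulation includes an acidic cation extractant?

Oxidation during handling is the familiar worry, but these cores are kept away from air. The proposed change matters more, because it brings in a collector that gives off a reagent as it works. Against a bed of particles, such a collector can strip off material that would otherwise have stayed bound.

TK100 trades protons for cations, and sediment grains carry Pb that acid can release. Solving the Sr problem could thus make a sluggish sediment appear to replenish Pb quickly.

In soils, TK100 gives about three to ten times the Chelex result for Pb, probably through acidification, and most where buffering is weak. In sediment this is a suspicion to be checked. Add TK100 probes for Sr, but retain Chelex for Pb resupply. Deploy both at matching depths, for the same time and at the same temperature, and measure Pb on each. If TK100 is clearly higher, interpret only the Chelex value. A pH lower at the TK100 face than in the bulk sediment would support the acid explanation.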